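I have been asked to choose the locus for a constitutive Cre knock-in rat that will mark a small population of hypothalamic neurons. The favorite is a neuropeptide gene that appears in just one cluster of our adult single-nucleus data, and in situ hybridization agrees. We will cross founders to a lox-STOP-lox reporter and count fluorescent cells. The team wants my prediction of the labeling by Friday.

I should first check this gene at each separate embryonic stage, from oocyte through early post-implantation, using rat data wherever available. Cre marks all descendants permanently, so adult measurements, even direct reporters, can miss the decisive expression. Mouse Tnfrsf17 (BCMA) is specific to antibody-secreting cells in adults, yet it fires briefly at 4 to 8 cells, and its constitutive Cre labels everything. Early transcripts would be a warning rather than proof, and would steer me toward adult-induced CreERT2. Either way, I will compare first-litter tissues with those of Cre-negative reporter littermates.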